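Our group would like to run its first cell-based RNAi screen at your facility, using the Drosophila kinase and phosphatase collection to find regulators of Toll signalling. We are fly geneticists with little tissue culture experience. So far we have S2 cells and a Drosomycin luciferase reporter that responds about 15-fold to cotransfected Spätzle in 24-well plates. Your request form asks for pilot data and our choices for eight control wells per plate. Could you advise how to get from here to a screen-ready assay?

Your 15-fold induction is a good start, so next reproduce it in white 384-well plates. Try 15,000 cells and 250 ng dsRNA per well, include constitutive Renilla, and read after four days, titrating cells and transfection reagent. Freeze a mycoplasma-free cell bank first, and practise dispensing with us.

For controls, use three GFP dsRNA wells, two MyD88, one Cactus (increased signalling), one Diap1 (cell death, confirming RNAi) and one GFP without Spätzle.

As pilot data, send raw readings from plates of interleaved GFP and MyD88 wells run on three separate days. Aim for tenfold induction and a Z′ near 0.5 or better, without edge effects. Check specificity with Imd dsRNA rather than Relish, which this reporter can need in S2 cells. That may not hold in yours, so pilot a few wells of each. If results are noisy, transfect in bulk before plating, or use 96-well plates. Then trial one library plate in duplicate before screening the collection.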